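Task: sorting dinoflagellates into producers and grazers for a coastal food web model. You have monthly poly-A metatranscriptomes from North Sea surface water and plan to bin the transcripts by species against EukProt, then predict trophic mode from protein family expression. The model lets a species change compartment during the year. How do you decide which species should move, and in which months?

Do not assign compartments from EukProt alone. In these waters, the same reads and classifier can make a dinoflagellate phototrophic throughout with EukProt, yet heterotrophic in summer with an extended PhyloDB. Bin again against a second database containing your species, changing nothing else, and compare calls wherever both bins are classifiable. Then check the calls against summed expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Enter a predicted switch only when both databases show it and those pathways fit. Mark disputed species unresolved, and run the food web with each assignment.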